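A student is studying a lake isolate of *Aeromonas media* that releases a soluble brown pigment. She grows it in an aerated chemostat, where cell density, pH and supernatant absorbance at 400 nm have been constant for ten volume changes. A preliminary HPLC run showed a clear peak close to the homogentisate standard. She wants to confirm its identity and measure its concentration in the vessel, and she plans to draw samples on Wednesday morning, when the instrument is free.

**Question 1. Does she need to change her sampling time?**

No. Timing is critical in a batch flask, where homogentisate (HGA) can rise briefly around the first visible browning and then nearly vanish while the colour is still deepening. A late sample from such a flask can miss it. Her culture, however, is a chemostat at steady state. Fresh medium keeps arriving, and HGA production is balanced by oxidation, any uptake and washout. There is no passing peak to catch, so Wednesday morning is as representative as any other time. Restarting the culture to see its first colour would not tell her the concentration she wants.

**Question 2. How should she make the measurement?**

She should draw replicate samples directly from the vessel and process them promptly in the ordinary way.

1. She pellets the cells at 16,000 × g for 10 min.
2. She mixes each mL of supernatant with 100 µL of glacial acetic acid, centrifuges again, and stores anything not run immediately at −20°C.
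3. She makes a threefold dilution in 10 mM acetic acid and filters it at 0.45 µm.
4. She loads 20 µL on a C18 column (4.6 × 250 mm, 5 µm) and elutes with 90% 10 mM acetic acid and 10% methanol at 1 mL/min.
5. She integrates the peak at 290 nm, reads it against an HGA calibration curve, and multiplies by 3.3 to cover both dilutions.

**Question 3. What can she conclude?**

If added standard enlarges the same peak, or negative-ion electrospray MS shows m/z 167 at that retention time, she can report the result as the steady-state HGA concentration under her operating conditions. This supports pyomelanin as the pigment. To establish the link firmly, she would show that an *hppD* deletion abolishes HGA and colour together and that complementation brings both back.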